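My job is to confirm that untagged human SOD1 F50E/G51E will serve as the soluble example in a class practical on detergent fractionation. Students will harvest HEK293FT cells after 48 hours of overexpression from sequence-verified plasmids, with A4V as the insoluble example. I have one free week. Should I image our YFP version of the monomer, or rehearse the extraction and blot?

A mislabelled construct is the usual fear, but sequencing has dealt with that. What bothers me is that the quicker option changes both the molecule and the measurement. A stand-in can look fine while the real thing fails, especially as material need not gather into visible bodies to sediment.

Here I would see diffuse YFP, approve the construct, and leave the students with two heavy pellets and no contrast. For all its nearly normal folding after purification, untagged F50E/G51E is about as insoluble as A4V in these cells at 48 hours, with nothing there to recruit it. Being unpaired may destabilize it, although that explanation is unproven.

I will rehearse the extraction, using the class's DNA dose, timing and detergent, and add untagged wild type. I will divide pellet by supernatant signal for all three proteins. Unless the monomer unexpectedly comes out near wild type, wild type will replace it in the practical.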